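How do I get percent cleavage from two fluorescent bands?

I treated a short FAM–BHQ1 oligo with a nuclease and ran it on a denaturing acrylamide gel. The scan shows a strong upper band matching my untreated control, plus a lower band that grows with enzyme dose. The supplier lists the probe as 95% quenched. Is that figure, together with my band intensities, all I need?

You also need equimolar intact and fully cleaved standards on that gel. Their background-subtracted signals give f = cleaved/intact. Percent cleavage is then 100 × lower/(lower + f × upper).

The supplier's figure describes solution behavior. Most BHQ1 quenching can vanish in a denaturing gel, probably through chemical modification, so even a good probe can look over half as bright as its product. Using 95% implies f = 20 when the real value may be below two, making cleavage look far too low. FRET estimates share this flaw. How much quenching survives varies, so measure yours.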